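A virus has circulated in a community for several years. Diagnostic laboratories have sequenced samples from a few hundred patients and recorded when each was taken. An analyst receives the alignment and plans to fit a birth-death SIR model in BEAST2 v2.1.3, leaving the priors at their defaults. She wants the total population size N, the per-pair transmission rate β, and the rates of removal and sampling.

**How does an epidemic produce these data?**

Transmission splits viral lineages, mutations mark them, and sampling supplies dated tips on the resulting tree. Early growth reflects βN, so quite different pairs of values can produce similar early branching.

**Which of her estimates need a second opinion?**

N may be about five times the truth and β about a tenth of it, even after convergence. Why the errors run in that direction is unknown. Her removal and sampling rates should be sound, and are generally better than the alternative below provides.

**What should she do?**

She should estimate N and β by approximate Bayesian computation. For each proposal, she simulates about ten trees and prunes them to her sample size. After ladderizing all trees and dividing branch lengths by their mean, she averages normalized tree-shape kernel scores against her dated tree. Her chain favors higher averages over roughly 10,000 steps. Because the evidence is slim and laboratories report mixed results, she should also measure both methods' errors on comparable alignments simulated from known values.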